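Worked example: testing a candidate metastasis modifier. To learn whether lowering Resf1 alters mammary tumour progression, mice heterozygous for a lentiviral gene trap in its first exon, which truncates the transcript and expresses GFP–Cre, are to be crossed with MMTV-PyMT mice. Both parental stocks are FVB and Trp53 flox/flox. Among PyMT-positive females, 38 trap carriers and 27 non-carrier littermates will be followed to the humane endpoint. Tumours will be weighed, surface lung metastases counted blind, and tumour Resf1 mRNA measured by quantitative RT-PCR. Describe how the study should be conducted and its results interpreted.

I first ask what a carrier inherits that its littermate does not. It gets one disrupted Resf1 allele, but also Cre, expressed wherever the trapped promoter is active. Both parents are Trp53 flox/flox, so every pup has two floxed copies. That background looks matched, yet only carriers have the enzyme that deletes them.

Would enough deletion occur to matter? Resf1 must be expressed in the tumour lineage for the comparison to make sense, and even transient Cre expression causes permanent recombination. I would expect substantial p53 loss in mammary cells, and possibly throughout the animal. That can accelerate PyMT tumours and alter metastasis at least as much as halving a modifier's expression. It can also cause lymphomas or sarcomas that bring forward the humane endpoint.

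A second lentiviral insertion or an effect on a neighbouring gene is possible, but unlinked insertions segregate away with breeding, and nothing here points to one. I consider that much smaller than the Cre problem, which follows directly from the stated genotypes.

I would first test carrier tumours and normal tissues for the recombined Trp53 allele. I would then breed the trap onto FVB with wild-type Trp53 before comparing PyMT-positive littermates, or use a Resf1 allele without Cre. If p53 deficiency is wanted, both groups need equivalent deletion independently of the trap. I would record tumour onset, age at endpoint and tumour burden, and assess blinded lung counts against both burden and time, since earlier euthanasia leaves less time for metastases to grow.

As designed, I expect carriers to develop more aggressive disease, but the 38 versus 27 comparison would test reduced Resf1 plus p53 loss against animals with both intact. Lower Resf1 mRNA would confirm that the trap works without showing that it caused the phenotype. I would attribute a difference to Resf1 only if it persisted with p53 status matched.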